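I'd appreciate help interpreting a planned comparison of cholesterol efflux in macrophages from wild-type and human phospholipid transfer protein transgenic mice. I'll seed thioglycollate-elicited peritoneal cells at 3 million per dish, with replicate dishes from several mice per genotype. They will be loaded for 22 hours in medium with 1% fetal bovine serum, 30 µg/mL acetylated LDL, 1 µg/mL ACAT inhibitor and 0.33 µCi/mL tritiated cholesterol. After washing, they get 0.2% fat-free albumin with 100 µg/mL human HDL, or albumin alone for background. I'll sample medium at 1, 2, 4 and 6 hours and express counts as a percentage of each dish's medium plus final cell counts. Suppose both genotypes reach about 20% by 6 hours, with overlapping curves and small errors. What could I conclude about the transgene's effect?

The tritiated cholesterol first enters the cells with acetylated LDL and by exchange at the plasma membrane. Ordinarily much of it would be esterified and left behind in droplets, but the ACAT inhibitor keeps it largely free. Washing removes unincorporated label, and dividing by each dish's total corrects for differences in uptake and cell number.

During the chase, label can stay in the cells, move to HDL or albumin, or leave in debris. Free cholesterol loading can injure macrophages, so leakage could imitate efflux. To conceal a genotype difference, however, it would have to supply a substantial part of the 20%, which the albumin-only dishes would reveal. Spinning the samples and including withdrawn aliquots in the total completes the accounting.

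Label reaching HDL can also return, while unlabelled HDL cholesterol enters the cells. With about 80% of the label still cellular and the early time points also overlapping, a shared plateau is unlikely to be hiding different rates. The exchange does mean that the number describes fractional cholesterol release, and net mass loss remains unmeasured.

The remaining concern is whether the transgene can influence this route. Phospholipid transfer protein is secreted, so the wash removes what has accumulated, and both genotypes then meet the same human HDL. Any lasting change in the cells is still tested, as is protein secreted during the chase, but remodelling of HDL in the mouse's circulation is absent. Mature HDL also accepts cholesterol largely through ABCG1 and diffusion, so a modest effect confined to ABCA1 could be diluted. These points limit the scope of the comparison without invalidating it.

The supported conclusion is that the transgene has no appreciable effect on these loaded macrophages' fractional cholesterol efflux to human HDL over six hours. Report the albumin-subtracted difference with its confidence interval. Efflux to lipid-free apoA-I, the acceptor capacity of transgenic plasma and reverse cholesterol transport in vivo remain separate questions.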